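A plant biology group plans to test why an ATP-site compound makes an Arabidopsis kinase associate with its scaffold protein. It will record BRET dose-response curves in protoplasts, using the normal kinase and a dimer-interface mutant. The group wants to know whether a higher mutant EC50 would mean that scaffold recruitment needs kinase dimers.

Write EC50 = K × C, where K is the compound's dissociation constant and C collects the cellular factors, including dimerization. The mutant's fold shift is then the K ratio multiplied by the C ratio, and recruitment curves give only that product.

Interface mutations can weaken inhibitor binding, so the K ratio needs measuring here. Obtain it by tracer displacement on both purified proteins, correcting for each one's tracer affinity. Then test whether compound-induced dimers vanish, using kinase-kinase BRET across the same doses. With binding unchanged and dimers gone, take lost recruitment as support for a dimer requirement.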